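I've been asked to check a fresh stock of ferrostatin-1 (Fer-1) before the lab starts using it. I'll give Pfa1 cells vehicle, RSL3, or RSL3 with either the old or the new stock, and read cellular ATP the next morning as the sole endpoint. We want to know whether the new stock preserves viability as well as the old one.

I'll compare the stocks across matched dilutions on one plate, using an RSL3 dose that kills most unprotected cells. DMSO stays constant, and I'll normalize background-subtracted luminescence to vehicle.

If I were measuring secreted oxylipins, I'd need Fer-1-only and incubated medium references, because medium contains these lipids and Fer-1 alone lowers Pfa1 prostaglandin release at 1 µM over 72 hours. My only endpoint is ATP, so neither issue enters into it. I'll keep the ordinary layout and approve the new stock if its protection curve matches the old one.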